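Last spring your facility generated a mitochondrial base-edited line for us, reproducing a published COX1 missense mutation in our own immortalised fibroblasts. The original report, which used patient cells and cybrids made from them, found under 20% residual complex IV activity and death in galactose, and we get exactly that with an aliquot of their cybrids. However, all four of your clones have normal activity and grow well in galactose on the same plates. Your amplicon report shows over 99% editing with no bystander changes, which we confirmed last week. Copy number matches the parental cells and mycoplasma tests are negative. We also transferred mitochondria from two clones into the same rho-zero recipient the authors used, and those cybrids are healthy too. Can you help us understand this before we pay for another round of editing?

Please hold off on more editing. Our best bet is that the published mutation is not sufficient to cause the defect. Your healthy cybrids make the fibroblast nuclear background an unlikely explanation, and their cybrids inherited the patient's entire mtDNA, whereas your clones gained just one change.

Most likely, the patient's mtDNA carries another variant that is the real cause, or the COX1 change is harmful only on that haplotype. Sequence the whole mtDNA of their cybrids, your parental line and your clones, using long-range PCR and deep sequencing. Look especially at the COX genes and tRNAs, including heteroplasmic variants and deletions. Don't filter out benign polymorphisms, since a variant that is harmless alone can decide whether a mutation in another subunit causes a defect. This happens in fly complex IV, though how often it does in humans is unclear. Sequencing will also confirm that both lines carry exactly the same substitution and reveal any suppressor in your clones, though a new one in all four is unlikely.

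Less likely, given that the patient cells were also affected, their cybrid clone has a nuclear defect of its own. Transfer its mitochondria into fresh rho-zero cells and test several clones, keeping uridine and pyruvate in the medium so that deficient ones survive. If the defect travels, it lies in the mtDNA.

If further editing is needed, the most informative experiment is to revert the COX1 change in their cybrids, provided the site is editable. Rescue would show that it matters on that background, while no rescue would point to another cause. If it rescues, remake the mutation in cells whose mtDNA matches the patient's, keeping your current clones for comparison. Do contact the authors, as either result is worth reporting.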